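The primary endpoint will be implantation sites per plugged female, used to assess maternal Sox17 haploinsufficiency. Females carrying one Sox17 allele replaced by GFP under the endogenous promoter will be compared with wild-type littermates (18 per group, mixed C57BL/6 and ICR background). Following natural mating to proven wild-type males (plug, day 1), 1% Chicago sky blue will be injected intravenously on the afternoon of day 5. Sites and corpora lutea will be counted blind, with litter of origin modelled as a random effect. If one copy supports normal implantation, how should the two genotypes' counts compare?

Let's list what separates our two groups besides maternal Sox17 dose. One group makes GFP in the reproductive tract, and the wild types don't, so any toxicity wouldn't cancel. To mimic haploinsufficiency, though, GFP would have to disturb the tissue enough to cost a noticeable share of implantations. We have a single copy driven by a transcription factor's promoter, and mice generally breed well even with much stronger, widespread GFP expression. That makes it an unlikely explanation for a deficit.

Now we draw the embryos. With wild-type fathers, about half the embryos of heterozygous mothers inherit the allele, while none of the control embryos do. Would that reduce our count? Those embryos would have to fail or lag by day 5, yet Sox17 heterozygotes implant and develop well beyond this stage. Their recognised problems, such as biliary defects on a C57BL/6 background, come much later. So this difference is real but should contribute little.

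Then we check whether the counting errors match. Blue bands reflect local vascular permeability, which should be well developed by the afternoon of day 5 in both groups if implantation is normal. Plugged females that never conceived add zeros, but we have no particular reason to expect more in either group. Littermate controls spread the mixed background across both genotypes, and corpora lutea will reveal any difference in ovulation.

If one copy supports normal implantation, we should therefore see about the same number of sites per plugged female in both genotypes, a ratio near one, with similar corpora lutea counts and sites per corpus luteum. The design stands. A clear shortfall despite normal ovulation would point to maternal haploinsufficiency, and we could then flush day 4 embryos and transfer wild-type blastocysts to locate the defect in the uterus or earlier.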